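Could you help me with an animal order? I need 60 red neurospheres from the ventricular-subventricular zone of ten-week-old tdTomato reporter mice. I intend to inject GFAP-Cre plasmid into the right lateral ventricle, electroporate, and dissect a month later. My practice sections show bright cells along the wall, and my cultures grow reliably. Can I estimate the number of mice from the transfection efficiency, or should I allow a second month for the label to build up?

Order GFAP-CreERT2 reporter mice and induce them with tamoxifen. Your bright cells are probably mostly in the ependymal layer, and electroporation by this route essentially misses the lineage that makes spheres. Transfection efficiency therefore predicts red spheres that you are unlikely to get, even with a second month. Tamoxifen reaches that lineage, although it labels deeper astrocytes too.

Begin with about three induced mice. Since the evidence covers only one electroporation protocol, you could run three of yours alongside them, with parallel animals sectioned to verify delivery.

Fix your size cutoff before looking at the plates. Electroporated cells form red clusters of 5-10 cells that peak around two weeks and are nearly gone by four. Tally those separately, and passage anything you count as positive.

Next, calculate p, the red fraction of full-sized spheres. Your order is 60 / (p × spheres per mouse). If a method gives no red spheres among N, its approximate 95% upper bound is 3/N, ignoring differences between mice. Drop that method instead of buying more animals.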